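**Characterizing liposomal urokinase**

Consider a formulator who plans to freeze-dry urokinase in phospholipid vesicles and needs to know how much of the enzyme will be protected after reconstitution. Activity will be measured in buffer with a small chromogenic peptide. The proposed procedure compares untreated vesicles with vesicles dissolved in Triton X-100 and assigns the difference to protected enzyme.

This subtraction assumes that protected enzyme gives no signal. In some freeze-dried liposomes, however, enzyme shielded from proteins still cleaves small substrates and is scored as external. Whether urokinase vesicles behave this way is not established, and laboratories differ on how much activity lysis adds, so test the preparation with the protein inhibitor PAI-1.

Measure initial rates after buffer alone (A), excess PAI-1 (B), Triton (C), and Triton followed by PAI-1 (D). Repeat with free urokinase. Proceed once inhibition is nearly complete in both the free enzyme and D. Activity that withstands PAI-1 only while the vesicles are intact then represents shielded enzyme.

Next, remove the detergent's own effect by dividing C by the free enzyme's C/A. Where corrected C is clearly above A, the first estimate to try, though unvalidated, is 100 × [1 − (A − B)/corrected C]. Where it is not, report **100 × B/A** together with the background, 100 × D/C, and interpret B close to D as little shielding.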